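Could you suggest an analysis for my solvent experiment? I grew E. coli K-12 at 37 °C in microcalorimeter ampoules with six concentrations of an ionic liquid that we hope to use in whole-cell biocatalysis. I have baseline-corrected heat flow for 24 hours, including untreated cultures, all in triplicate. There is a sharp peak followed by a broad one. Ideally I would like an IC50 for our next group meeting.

Heat accumulated by a culture reflects how much it has grown and eaten, so plotting heat flow P against cumulative heat H shows how growth responds as food runs out.

Use that plot to treat your two peaks as consecutive phases on one unbroken H axis. An IC50 from early growth would overlook damage to the broad peak, along with offsetting changes in maximal rate and affinity.

Trim the transition and tail, then fit P = r0·H·(H0 − H)/(H0 − H + Hf) to each phase by least squares. You obtain maximal rate r0, exhaustion heat H0 and half-saturation constant Hf. Trust the separation only when the peak lies clearly beyond H0/2.

For each phase and dose, plot x = Hf,control/(Hf,control + Hf,dose) horizontally and y = x·r0,dose/r0,control vertically. Untreated cells sit at (0.5, 0.5). Points directly below have lost maximal rate, points toward the origin have lost apparent affinity, and points alongside show compensation.

Check that your triplicates agree, present both phases, and specify which phase and quantity your IC50 refers to.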